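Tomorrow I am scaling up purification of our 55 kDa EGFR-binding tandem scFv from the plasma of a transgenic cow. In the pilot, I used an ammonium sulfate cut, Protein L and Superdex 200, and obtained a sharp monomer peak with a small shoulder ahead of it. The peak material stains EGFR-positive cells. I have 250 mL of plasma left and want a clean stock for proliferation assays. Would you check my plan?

Your plan needs a Protein G step. Protein L is advertised as ignoring bovine antibodies, but plasma eluates can still contain IgG, albumin–product complexes and a kappa species near 50 kDa that a sharp monomer peak conceals.

1. Precipitate at 50% ammonium sulfate saturation, since a 30% cut can lose over half the product. Redissolve in PBS.
2. Capture on Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. Load onto Protein G and **save the flow-through**, which holds your Fc-free protein. Expect roughly nine-tenths of the IgG to be removed, but experience is limited, so verify removal by ELISA and measure product recovery.
4. Run Superdex 200 and silver-stain about 500 ng of each fraction on nonreducing 8% gels. A 50 kDa band that shifts to 25 kDa on reduction suggests light-chain dimers. Identify product and albumin by blot, because they migrate close together.
5. Combine the least contaminated monomer fractions, avoiding the early shoulder where albumin complexes concentrate.

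If kappa chains remain, include EGFR-negative cells to check whether the stock affects proliferation independently of its target.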